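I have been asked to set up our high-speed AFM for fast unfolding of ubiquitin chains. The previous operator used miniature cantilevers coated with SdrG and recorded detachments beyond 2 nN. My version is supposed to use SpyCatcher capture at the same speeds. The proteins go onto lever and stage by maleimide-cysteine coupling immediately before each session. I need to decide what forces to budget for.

My instinct is to budget upward, but I should expect a lower ceiling. The old handle released, so its anchors were loaded repeatedly, probably opening their succinimide rings by hydrolysis and strengthening them. Mine will face one fast, final pull with the rings still closed.

I will keep the existing levers and range, and compare upper percentiles at matched loading rates in a short pilot, since the drop is not well quantified. If I need the old forces, I will return to SdrG or validate pre-hydrolysis at both ends.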